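Turning something down leaves a remainder, and a process with small needs may run on it. Fly geneticists use a drug-stabilised repressor to postpone gene silencing until adulthood. At 25°C, enough silencing slips through during development that flies can emerge already impaired, and seem to have degenerated overnight.

Likewise, disabling mutants of ORAI calcium channels can flatten the standard assay of calcium entry while cells go on producing calcium spikes, probably fed by an undetectable trickle. In both cases, something counted as off still has an effect.

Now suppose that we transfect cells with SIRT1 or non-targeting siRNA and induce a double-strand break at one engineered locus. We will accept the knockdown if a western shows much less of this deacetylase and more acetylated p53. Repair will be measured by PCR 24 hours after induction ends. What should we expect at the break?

We are certifying depletion across a whole cell and testing it at one spot, where a few surviving molecules might suffice. The siRNA is our imperfect repressor, and the western is our flat calcium assay. Indeed, SIRT1 can still reach the break, reduced or late, probably because one site needs so little. Repair may look normal, and we would call SIRT1 dispensable without ever having removed it.

So before interpreting repair, use chromatin immunoprecipitation to measure SIRT1 and its substrate mark, H4K16ac, beside the cut. Sample both cultures before induction, at its end, and 4, 16 and 24 hours later. Effective depletion should keep occupancy near background and acetylation high throughout. If SIRT1 arrives and acetylation falls, report the requirement as unresolved.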